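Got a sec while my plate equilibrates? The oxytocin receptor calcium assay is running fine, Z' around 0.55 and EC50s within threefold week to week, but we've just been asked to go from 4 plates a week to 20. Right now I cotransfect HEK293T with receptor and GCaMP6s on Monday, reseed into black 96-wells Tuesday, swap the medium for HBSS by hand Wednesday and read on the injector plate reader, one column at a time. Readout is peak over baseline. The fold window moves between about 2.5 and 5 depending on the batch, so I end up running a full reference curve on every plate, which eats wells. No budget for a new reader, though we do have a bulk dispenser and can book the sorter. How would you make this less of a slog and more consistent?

Make a stable line and freeze it in assay-ready aliquots. Transfection is probably behind both your shifting window and much of the work.

1. Introduce receptor and GCaMP6s by lentivirus or piggyBac, with separate selection markers. Avoid G418, since 293T cells are already resistant.
2. Sort moderately green single cells, keeping a pool as backup. Screen 20 to 30 clones for window and an EC50 matching your current one, as excess receptor inflates potency. Allow six to eight weeks.
3. Bank one large batch. Thaw and dispense about 40,000 cells per well into poly-D-lysine plates the day before reading.
4. Try plating in FluoroBrite with HEPES and 1% serum to skip the swap. If Z' suffers, flick off the medium and dispense HBSS slowly.
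5. Normalize to four vehicle and four maximal oxytocin wells per plate, with one full curve daily, once three runs confirm agreement.

Reader time is the next limit. At 30 seconds per well a plate takes 48 minutes, so trim each read to just past the peak and run five staggered plates on four days.

Meanwhile, transfect one big batch, freeze it at 24 hours and test a vial. That gets you much of the consistency next week, and it is your fallback if the clones disappoint.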